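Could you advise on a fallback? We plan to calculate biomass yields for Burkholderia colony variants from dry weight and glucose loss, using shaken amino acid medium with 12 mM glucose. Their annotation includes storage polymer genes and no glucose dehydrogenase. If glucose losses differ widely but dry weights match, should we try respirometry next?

Your denominator treats everything missing as consumed, and a catch-all figure inflates whichever part you name it for. Cysteine assays suffer this when a capping reagent collects both free cysteine and some bound to pyruvate, and all is reported as free.

Your figure includes glucose oxidised to extracellular gluconate. Strong converters will look wasteful, and you would be seeking carbon in the exhaust that is still in the broth.

So examine the supernatants first. Even without an annotated glucose dehydrogenase, Burkholderia variants can set aside about 30–90% of their glucose as gluconate before using it. Assay both enzymatically through growth and at each harvest, checking for 2-ketogluconate too. Recalculate sugar carbon consumed as six times the fall in their total, and count amino acid use before comparing yields.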